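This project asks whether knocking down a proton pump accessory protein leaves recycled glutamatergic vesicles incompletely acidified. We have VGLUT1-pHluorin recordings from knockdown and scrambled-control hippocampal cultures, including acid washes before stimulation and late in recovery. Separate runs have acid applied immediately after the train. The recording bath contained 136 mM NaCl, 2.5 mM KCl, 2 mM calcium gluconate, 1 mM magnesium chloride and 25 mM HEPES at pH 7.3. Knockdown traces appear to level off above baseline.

Rationale: Trapped buffer can set the endpoint when most bath chloride has been replaced, particularly by gluconate. Our bath contains about 140 mM chloride, so that concern does not apply. We will compare the groups directly in their shared saline, without additional buffer or anion conditions.

Primary outcome: We will subtract background, express each trace relative to its rise at the end of stimulation, and fit an exponential with an unconstrained offset. Offsets will be averaged by coverslip and compared between groups, with culture preparation as a blocking factor. Exclusions will be made blind to group.

Location: We will compare fluorescence during the late acid wash with that during the prestimulus wash. Excess signal that resists acid will count as internal, while signal that is quenched will count as surface reporter.

Rate: We will fit the decay of protected fluorescence in the immediate-wash runs.

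Interpretation: A larger, stable internal offset will be reported, with its confidence interval, as incomplete reacidification after knockdown. An offset confined to the surface will indicate impaired retrieval.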